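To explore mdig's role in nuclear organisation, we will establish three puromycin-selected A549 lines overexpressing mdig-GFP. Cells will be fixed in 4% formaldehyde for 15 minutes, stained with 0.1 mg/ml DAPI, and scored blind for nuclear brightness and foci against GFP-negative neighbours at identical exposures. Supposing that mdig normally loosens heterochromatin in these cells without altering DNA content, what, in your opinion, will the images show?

DAPI reports the local concentration of DNA, so compact heterochromatin appears as bright foci. Loosening it spreads the same DNA more evenly and lowers those peaks. Comparing neighbours at identical exposures, with blind scoring, controls well for staining and imaging differences.

Could the introduced fusion dim DAPI for reasons unrelated to mdig's normal function? It would have to block or quench dye across much of the genome. Even an abundant fusion protein is likely to be greatly outnumbered by DAPI binding sites, the dye is in generous excess, and energy transfer to GFP works only over a few nanometres. Overexpression may exaggerate the loosening, but since that is taken to be mdig's normal activity, it would change the size of the effect rather than its direction.

In all three lines, GFP-positive nuclei should therefore show smoother, somewhat dimmer-looking staining, with fewer and less distinct bright foci than their neighbours, most clearly in the strongest expressers. Total DAPI signal summed over each nucleus should remain about the same.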